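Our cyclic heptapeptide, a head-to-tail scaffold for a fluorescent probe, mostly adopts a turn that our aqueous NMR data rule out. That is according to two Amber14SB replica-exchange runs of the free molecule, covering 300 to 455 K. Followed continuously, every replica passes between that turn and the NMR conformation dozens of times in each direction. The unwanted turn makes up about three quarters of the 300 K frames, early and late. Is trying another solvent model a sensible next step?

Yes, it is. Matching runs mislead when a ring cannot make the coupled ψ flips needed to leave a basin, so that every run stays in the same wrong place. Your replicas repeatedly enter and leave both conformations, and the populations are steady, so the preference belongs to the model. A hotter ladder would add little. Rerun with another solvent model, holding everything else fixed, and compare the 300 K ensemble with your NMR restraints. If the unwanted turn still wins, examine the peptide force field next.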